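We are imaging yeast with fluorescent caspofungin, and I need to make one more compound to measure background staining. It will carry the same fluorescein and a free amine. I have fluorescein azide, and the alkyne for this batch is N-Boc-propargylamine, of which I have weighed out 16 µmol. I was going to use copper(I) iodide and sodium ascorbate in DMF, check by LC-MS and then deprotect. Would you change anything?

Your plan is sound as it stands. Ligand-free coupling can fail when the substrate is a metal-binding peptide such as caspofungin, whose crowded hydroxyls and amides probably hold copper even after Boc protection. Your alkyne, however, is N-Boc-propargylamine. It is a small molecule with one carbamate and no such cluster, and there is no caspofungin in the flask. You can proceed without an added ligand.

1. Take up the 16 µmol of alkyne in 2 mL of DMF, giving 8 mM. Add 32 µmol of fluorescein azide and put the solution under argon.
2. Add 3.2 µmol of copper(I) iodide and 6.4 µmol of sodium ascorbate as reasonable initial amounts. Shield the vial from light.
3. Stir at room temperature and take an LC-MS sample at two hours. Raise the temperature to 60°C if the reaction is sluggish.
4. Find a new peak with fluorescein absorbance and a neutral mass equal to alkyne plus azide. Some azide will remain because it is in excess.
5. Separate the product on C18, running from 10 to 90% acetonitrile in water with 0.1% TFA.
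6. Treat it with one part concentrated hydrochloric acid to three parts isopropanol for two hours at room temperature. Repeat the chromatography and confirm that the mass has dropped by 100 Da.

Should conversion be poor, look first for oxygen in the solvent, oxidized copper iodide or degraded ascorbate or azide. Repeating a small reaction with fresh reagents and degassed DMF will tell you more than waiting.

Even for peptides, the case for copper trapping is slim and findings vary among labs. When you next remake the caspofungin probe, include 2,2′-bipyridine and check its effect against a small reaction lacking it. For today's compound, the two-hour sample is the check you need.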